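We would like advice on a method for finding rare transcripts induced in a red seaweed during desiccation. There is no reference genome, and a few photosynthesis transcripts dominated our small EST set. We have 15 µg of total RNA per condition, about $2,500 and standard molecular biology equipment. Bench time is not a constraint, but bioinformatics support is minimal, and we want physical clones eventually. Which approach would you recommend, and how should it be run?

I would use suppression subtractive hybridization (SSH). It suppresses abundant shared transcripts, enriches rare induced ones and gives clones without needing a genome. Your budget should cover one carefully run experiment, but price the kits first.

1. Check that the RNA is intact, DNA-free and clean of polysaccharides, which inhibit reverse transcription.
2. Make SMART-amplified cDNA from about 1 µg per condition, since you have too little RNA for the standard 2 µg poly(A) input. Stop cycling before the plateau.
3. Digest with RsaI. Use desiccated cDNA as tester and hydrated as driver, and also run the reverse subtraction.
4. Ligate two tester portions to different adapters, confirming at least 25% ligation by PCR.
5. Hybridize each with excess driver for 8 hours at 68 °C under oil, then combine overnight with fresh denatured driver. For stronger enrichment, try a parallel 45-hour first hybridization, raising polyethylene glycol (PEG) from 5% to 15% for a 24-hour second. Without that increase, annealing stalls and you may get no library. The best timing varies with the material, so keep whichever library amplifies reliably and is better enriched.
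6. Run about 27 primary and 10 to 12 nested cycles, and check that a photosynthesis transcript is depleted.
7. TA-clone, screen about 400 colonies with forward and reverse subtracted probes, and Sanger sequence the best 50 to 100.

Identify clones with BLASTX, watching for epiphyte sequences, and confirm induction by qPCR on independent samples. Save RNA for RACE, because the inserts are fragments.

Outsourced RNA-seq with de novo assembly is better for a complete inventory or modest changes, if you can get replicates and analysis within budget.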